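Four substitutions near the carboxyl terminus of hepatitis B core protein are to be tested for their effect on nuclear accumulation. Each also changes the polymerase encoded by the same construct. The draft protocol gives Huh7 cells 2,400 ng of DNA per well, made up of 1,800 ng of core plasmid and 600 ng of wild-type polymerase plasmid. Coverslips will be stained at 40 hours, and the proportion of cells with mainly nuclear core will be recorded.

The polymerase plasmid weighs a third as much as the core plasmid, enough to risk masking nuclear accumulation. The observed pattern reflects both the mutation and polymerase's tendency to keep core cytoplasmic, so isolating the first requires limiting the second.

Let P and C be the two masses, with r = P/C and T = P + C. Substitution gives P = Tr/(1 + r). Requiring r < 1/5 gives P < T/6, or less than 400 ng here. Use 300 ng with 2,100 ng of core for every construct.

The one-fifth figure is empirical and thinly supported. Check it on a nuclear mutant at 0, 75, 150 and 300 ng, fixing C and balancing with empty vector. Prefer less if nuclear staining falls.

Time and abundance also shape the pattern, since early or sparse wild-type core can be nuclear. Measure that baseline across doses and times, match dose, timing and antibody, and verify similar expression by immunoblotting.

Finally, count around 500 positive cells per coded sample in three experiments. Accept shifts that agree in direction with and without polymerase, and corroborate them by fractionation.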